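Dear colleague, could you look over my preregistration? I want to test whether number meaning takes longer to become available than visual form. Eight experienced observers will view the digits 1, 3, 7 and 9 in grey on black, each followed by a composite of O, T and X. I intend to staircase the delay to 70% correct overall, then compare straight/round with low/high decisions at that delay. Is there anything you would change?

Staircasing to an average is standard, but it conceals that your mask hides 1 and 7 better than 3 and 9. Straight/round groups that pair and typically wins, probably through "straight" guesses on unseen trials, though form may also require less information.

Run both decisions plus detection (50% blanks) at seven delays, roughly 8 to 100 ms. Model correctness as P(seen) + P(unseen) × P(correct guess), with guessing fitted per task. Compare digit-specific against task-specific visibility. Preregister that an AICc over 10 lower for digits means the gap needn't reflect processing, and that anything else leaves it unexplained.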